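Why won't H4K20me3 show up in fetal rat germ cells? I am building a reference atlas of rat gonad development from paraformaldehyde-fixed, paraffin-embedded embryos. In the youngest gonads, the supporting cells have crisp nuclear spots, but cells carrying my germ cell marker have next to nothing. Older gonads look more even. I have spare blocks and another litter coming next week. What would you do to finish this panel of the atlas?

Most people would first try harsher citrate retrieval, assuming that the tissue is overfixed. In early mouse gonads, however, citrate alone does not prevent a false loss of H4K20me3, and what preserves the signal is additional fixation. Somatic cells look fine either way, so your supporting cells prove little about the germ cells.

I cannot promise that rat behaves alike, so compare preparations. Freeze some fixed gonads from the new litter and section them. After washing in PBS, treat one slide with 4% paraformaldehyde for 30 minutes at 37 °C and its neighbour for just ten minutes at room temperature. Rinse and stain both, keeping heat retrieval for your paraffin material.

Save other gonads unfixed for spreads. Dissociate them, then dry the cells slowly in a film of 1% paraformaldehyde and 0.15% Triton X-100 at pH 9.2.

Measure germ and somatic intensities at matching microscope settings. If the longer fixation reveals signal, your blank nuclei were a preparation artefact. Label the stage negative only if that slide and the spreads both lack the mark.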